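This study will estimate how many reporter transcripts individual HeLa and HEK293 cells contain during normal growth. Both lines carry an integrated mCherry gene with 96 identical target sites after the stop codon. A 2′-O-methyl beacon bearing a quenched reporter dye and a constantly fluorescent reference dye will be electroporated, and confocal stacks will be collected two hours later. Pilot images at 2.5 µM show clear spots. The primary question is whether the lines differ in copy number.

Each line will be loaded at the lowest concentration that reaches maximal detection while leaving expression unchanged. The pilot dose will not be adopted on image quality alone. From roughly 1.6 µM, such probes can increase target mRNA and protein in one line yet spare another, which could create a false difference. That threshold rests on limited evidence at 24 hours and may not apply to our system.

1. We will electroporate each line with 0, 0.05, 0.1, 0.2, 0.4, 0.8, 1.6, 2.5 and 5 µM probe, fix a portion at five hours, and perform single-molecule FISH against the mCherry coding region.

2. Spots will be located in three dimensions in each channel independently, then paired. We will report matched/FISH spots and matched/beacon spots. Only the former reveals transcripts that the beacon misses.

3. Two-color FISH on the same transcript will define attainable agreement, expected to be around three quarters. We will judge each line's detection plateau against this benchmark.

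4. The deciding test will be run separately. At two and 24 hours, we will measure mRNA by quantitative RT-PCR and mCherry by flow cytometry, relative to cells electroporated with no probe. FISH agreement cannot substitute, because both stains sample the same RNA pool even when the probe has enlarged it.

5. We will select the lowest plateau dose passing that test, with 0.4-0.8 µM as the first candidates. Pilot counts will be regarded as potentially inflated unless their dose also passes.

Final counts will be taken at two hours, within the usable window of 30 minutes to five hours. Next-day imaging is excluded because it can miss about half the transcripts.

Any whole-cell intensities will be corrected for autofluorescence and expressed as reporter − (reference × R), where R is the reporter-to-reference ratio of unbound probe imaged identically. These semiquantitative values will be checked against spot counts.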